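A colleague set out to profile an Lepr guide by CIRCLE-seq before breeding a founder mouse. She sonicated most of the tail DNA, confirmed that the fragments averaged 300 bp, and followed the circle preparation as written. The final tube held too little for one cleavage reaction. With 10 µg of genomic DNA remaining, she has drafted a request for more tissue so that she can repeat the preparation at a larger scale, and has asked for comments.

The request is premature because it assumes that her recovery cannot improve. Fragmentation method can strongly affect circle yield, and her size check does not clear the sonication step. Only fragments that accept an adapter at both ends survive, and a size trace says nothing about whether ends will ligate.

I recommend spending 4 µg on an enzymatic preparation, which can yield enough circles for a whole reaction. She should remove any EDTA, since it inhibits the enzymes, and use spare DNA from the same extraction procedure to find a digestion time that gives 300 bp. Adapter ligation, exonuclease selection, circularization and removal of linear DNA then proceed as before.

She should divide the resulting circle mass by 4 µg to obtain recovery. Her total requirement is 250 ng times the number of reactions, controls included, divided by that recovery. Support for the switch is still limited, and end damage from sonication is only a proposed cause, so her own measurement should settle the matter. She should submit the request only if a shortfall remains.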